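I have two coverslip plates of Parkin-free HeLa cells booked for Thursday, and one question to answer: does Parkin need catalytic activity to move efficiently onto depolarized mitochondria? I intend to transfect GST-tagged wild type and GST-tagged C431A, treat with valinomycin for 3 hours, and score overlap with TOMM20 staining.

Dead Parkin C431A accumulates on depolarized mitochondria when it carries dimeric GST or oligomeric Ash. It gets there through phospho-ubiquitin binding, probably helped by tag self-association, and bypasses the ubiquitin deposition that normally amplifies recruitment. My GST pair could therefore tell me, wrongly, that catalysis is unnecessary. HA alone and EGFP both leave the mutant's defect visible. I'll switch both constructs to EGFP, give 10 μM valinomycin or DMSO for 3 hours, and compare mutant with wild type in cells of similar brightness.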